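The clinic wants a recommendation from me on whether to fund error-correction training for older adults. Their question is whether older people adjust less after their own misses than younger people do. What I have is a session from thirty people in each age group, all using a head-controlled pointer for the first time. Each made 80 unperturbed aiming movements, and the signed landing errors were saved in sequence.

My recommendation depends on what the individual rates measure. If older participants misjudged the pointer more at first, their long run of one-sided errors would lower a full-session rate. I could then report an age deficit even if both groups correct identically once settled.

So I will derive the rates from steady performance, person by person. I take a robust mean of trials 71 to 80, note the width of its 95% confidence interval, and recompute as each preceding trial joins, all the way back. The span giving the tightest interval is the one I retain. On that span I run a robust regression of error change on current error, with an intercept, and take minus the slope.

I will check that each span is flat near zero, flag very short or unsettled ones, and count those by group. Because the selection rule has mainly simulation support, I will also repeat with later starts.

Only then will I compare ages, showing uncertainty and shuffled-error baselines. These rates are indices that noise also affects, so a difference alone would not prove that training helps.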